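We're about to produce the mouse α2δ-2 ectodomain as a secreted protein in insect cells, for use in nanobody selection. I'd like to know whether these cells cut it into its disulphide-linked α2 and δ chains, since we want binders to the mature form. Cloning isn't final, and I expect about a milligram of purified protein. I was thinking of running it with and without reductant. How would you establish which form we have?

The usual first move is the one you suggest, with a downward shift read as release of δ. That reading fails for a relative of your protein. Soluble, C-terminally truncated human α2δ-1 from HEK293-EBNA cells shifts down by about 20 kDa although most of it is uncut, and the cause is unknown. Your protein and host may behave differently, so treat this as a risk to check by tracking δ directly.

1. While cloning is still open, put a tag at the C-terminus, or obtain an antibody against your δ chain. An N-terminal tag accompanies the large chain in both forms.
2. Calculate the mass from the expected cleavage site to the end of the construct, including the tag. Reduction of cleaved protein should remove that amount plus any glycans on δ.
3. Give samples with and without DTT the same heat treatment. Run a gel that retains 10–25 kDa products and covers your predicted δ size, then blot with the C-terminal probe.
4. Inspect the reduced lane. A large band that still carries the signal is uncleaved, however far it has shifted. Signal that has moved to a small band indicates cleavage. Signal in both places suggests a mixture.
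5. Set up two aliquots in PBS, add DTT to 10 mM in one, and keep both at 4 °C overnight. After desalting, measure them by linear-mode MALDI-TOF with sinapinic acid as the matrix.
6. Take the difference between those measurements and see whether it fits the loss of δ. Don't judge either against the full sequence mass, which ignores glycosylation.
7. If the blot and spectra conflict, try denaturing reduction first, as unbroken disulphides could keep δ attached.

These tests identify the dominant form without giving an exact ratio. Take the batch into selection as cleaved antigen once its reduced main species has lost both the C-terminal signal and the predicted mass.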